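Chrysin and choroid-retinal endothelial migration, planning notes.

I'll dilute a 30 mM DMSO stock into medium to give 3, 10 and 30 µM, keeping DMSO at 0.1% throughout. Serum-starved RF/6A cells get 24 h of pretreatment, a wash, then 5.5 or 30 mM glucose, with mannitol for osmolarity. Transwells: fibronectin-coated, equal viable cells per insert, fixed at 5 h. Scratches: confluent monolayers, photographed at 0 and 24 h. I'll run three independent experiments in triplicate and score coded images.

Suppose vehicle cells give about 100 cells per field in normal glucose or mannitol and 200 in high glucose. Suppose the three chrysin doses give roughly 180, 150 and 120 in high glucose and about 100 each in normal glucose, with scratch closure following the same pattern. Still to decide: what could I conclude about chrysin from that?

I first wonder what chrysin does besides altering migration. It is hydrophobic, so some could survive the wash in membranes, and 30 µM might harm starved cells or weaken their attachment to fibronectin. To explain my result, though, that would have to remove 40% of the migrating cells in high glucose while removing none in normal glucose. With equal viable cells loaded and the baseline steady at 100, general toxicity or poor adhesion is unlikely. DMSO and fibronectin are matched throughout, and the wash leaves little chrysin to interact with the coating.

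Next I consider what else glucose does. It raises osmolarity, but mannitol leaves migration unchanged, so that cannot account for the doubling. It could also change proliferation, as could chrysin, and that may contribute to a 24-hour scratch. However, five hours is far too short for division to produce a twofold difference in the transwells, so I can lean on those and treat the scratches as support.

I could therefore conclude that chrysin pretreatment dose-dependently attenuates high-glucose-induced migration of RF/6A cells, without detectably affecting basal migration. The glucose-induced excess of 100 cells per field falls to 80, 50 and 20, which is about 20%, 50% and 80% inhibition at 3, 10 and 30 µM, with half the response lost near a nominal 10 µM. I would describe this as prevention in this cell line, since I haven't tested reversal, a mechanism or an effect in the retina.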